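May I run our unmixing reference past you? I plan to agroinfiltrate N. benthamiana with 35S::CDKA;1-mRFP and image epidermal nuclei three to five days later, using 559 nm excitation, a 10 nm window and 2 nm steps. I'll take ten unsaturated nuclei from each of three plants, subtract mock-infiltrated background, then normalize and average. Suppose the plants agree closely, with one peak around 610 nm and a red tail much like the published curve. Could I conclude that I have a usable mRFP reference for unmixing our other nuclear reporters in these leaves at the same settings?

Linear unmixing treats each pixel's spectrum as a weighted sum of reference shapes, so a reference has to match what that fluorophore looks like in your tissue, through your optics. For mRFP, that shape comes from a chromophore buried inside a beta barrel, where the residues immediately around it set the emission. It normally peaks near 607 nm and trails off into the red.

Yours is attached to CDKA;1, so I'd ask whether the fusion could make it differ from the mRFP in another reporter. For that, the kinase would have to rearrange the inside of the barrel while leaving it fluorescent. But it is joined at a terminus, outside a domain that folds on its own. When a partner does hinder folding, the usual result is fewer fluorescent molecules, and normalizing removes that difference in brightness. You would also have the direct evidence in front of you: a peak around 610 nm, measured with a 10 nm window, and the expected tail are just what unaltered mRFP should give. The fusion doesn't worry me.

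The rest of the design supports that reading. The 559 nm line excites mRFP well, and avoiding saturation keeps the peak from being flattened. Subtracting the mock removes the background of infiltrated tissue, and appreciable chlorophyll contamination would show up as an extra rise toward 680 nm, which a normal tail argues against. Close agreement across three plants tells you that the shape is reproducible, and averaging thirty nuclei should make it smooth. You'll also be applying it in the same compartment and tissue, with the same instrument response.

So yes, you could conclude that you have a usable mRFP reference. Save the normalized average and use it as the mRFP component when you unmix your other nuclear reporters at those settings.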